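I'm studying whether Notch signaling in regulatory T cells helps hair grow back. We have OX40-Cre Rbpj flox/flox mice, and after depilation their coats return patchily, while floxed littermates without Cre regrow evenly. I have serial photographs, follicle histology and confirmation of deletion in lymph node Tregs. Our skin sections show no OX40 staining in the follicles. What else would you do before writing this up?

I would first find out whether the follicles have lost Rbpj themselves. This driver recombines broadly in healthy follicles and epidermis, even where OX40 staining is negative. Follicles need Notch signaling, so your littermate comparison could be showing a purely epithelial defect.

Look at undepilated skin from Cre-positive mice carrying a Rosa26 reporter, then assay Rbpj deletion in sorted keratinocytes. That assay matters because the evidence covers few alleles, and yours may behave differently.

If deletion is present, your main experiment should be a marrow transplant. Use irradiated, congenic recipients without Cre, and compare mutant marrow with Cre-positive, Rbpj wild-type marrow. Rag-deficient recipients will prevent surviving host Tregs from covering up a defect. Check chimerism at eight to twelve weeks, then depilate. Irradiate all groups identically, since radiation can affect hair.

Also give normal marrow to mutant and control recipients. Patchiness that stays with mutant recipients implicates their skin. If it travels with mutant marrow, confirm it by transferring large numbers of purified T cells before crediting them.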